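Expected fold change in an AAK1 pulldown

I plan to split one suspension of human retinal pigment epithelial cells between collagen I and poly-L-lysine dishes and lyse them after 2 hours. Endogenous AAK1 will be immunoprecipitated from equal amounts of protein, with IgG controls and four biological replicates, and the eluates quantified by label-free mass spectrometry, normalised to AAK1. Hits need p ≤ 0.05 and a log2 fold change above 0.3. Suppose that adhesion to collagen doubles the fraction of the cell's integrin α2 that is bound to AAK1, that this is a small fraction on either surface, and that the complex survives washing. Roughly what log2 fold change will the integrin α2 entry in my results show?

Let's follow integrin α2 from the suspension, where both arms start with the same pool. Collagen could raise its abundance, increasing recovery without any tighter association. But we have only two hours, and this is a fairly long-lived receptor that matures slowly. Even a 10% rise would add just 0.14 log2 units.

Next we lyse, and collagen-engaged integrin could stay on the dish or pellet with the cytoskeleton. We would need to lose roughly 40% of the complex, selectively on collagen, to fall below the threshold. Without crosslinking, detergent lysis with scraping generally extracts integrins well, so a loss that large is unlikely.

On the beads, the complex survives washing, but some of the much larger free pool may stick nonspecifically. Background equal to the specific poly-L-lysine signal would reduce our result to 0.58, and it would need to exceed three times that signal to erase the hit. Our IgG controls will show whether we are anywhere near that. Finally, we digest and measure α2's own peptides, and dividing by AAK1 corrects for bait recovery.

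Twice the bound fraction of an essentially unchanged pool gives twice the signal. We should expect a log2 fold change of about +1 for collagen over poly-L-lysine, perhaps slightly lower from background.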